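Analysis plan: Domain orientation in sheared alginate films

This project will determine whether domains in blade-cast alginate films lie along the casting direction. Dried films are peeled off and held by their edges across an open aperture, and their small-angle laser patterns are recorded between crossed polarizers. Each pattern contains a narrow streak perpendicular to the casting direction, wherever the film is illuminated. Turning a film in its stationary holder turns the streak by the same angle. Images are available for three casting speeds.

Rationale: Narrow streaks can be instrumental when a beam crosses rheometer glass or other scattering optics, and such cases call for blanks at several plate rotations. Here there are no plates, and the streak follows the film while the holder and optics stay still. It therefore belongs to the film and will be analyzed directly, without sector masks.

Processing: We will calculate q = (4π/λ)sin(θ/2), with θ = arctan(r/L), from the laser wavelength λ, radial distance r, and film-to-screen distance L. Intensity will be plotted against azimuth from the casting direction, using one q band outside the beam stop for all films.

Outcomes: We will fit both peaks and verify that they are about 180° apart. The long axis of the scattering structure will be taken as perpendicular to the streak. Its angle and the peak width will be compared across casting speeds, with separately cast films as replicates.

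Scope: Conclusions will concern micron-scale film structure, which may include surface texture. Any claim about polymer chain alignment will require birefringence or X-ray scattering.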